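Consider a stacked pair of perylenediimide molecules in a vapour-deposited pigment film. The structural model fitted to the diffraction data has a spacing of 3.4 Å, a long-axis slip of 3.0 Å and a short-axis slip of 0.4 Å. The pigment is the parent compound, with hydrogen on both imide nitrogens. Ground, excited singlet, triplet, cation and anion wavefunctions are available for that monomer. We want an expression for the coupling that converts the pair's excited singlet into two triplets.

Absorption creates a singlet shared between the molecules, which reaches the triplet pair largely through electron transfer. We therefore mix both charge-transfer configurations into the singlet to form state i, and separately into the triplet pair to form state f.

These normalised states have overlap S_if, so their Hamiltonian element H_if depends on the energy zero. Measuring energies from their mean, (H_ii + H_ff)/2, removes that dependence. Symmetric orthogonalisation then supplies the denominator, giving

V = [H_if − S_if(H_ii + H_ff)/2]/(1 − S_if²).

The elements describe only the atoms included. In an alkylated dye with these slips, chain hydrogens could lie over the adjacent core, and deleting them would distort V. This pigment has no side chains, however. The hydrogen-bearing monomer is the whole molecule, so we use its wavefunctions as they stand.

Place the monomers at the fitted geometry, form i and f, and evaluate V for both exciton combinations, because the dark one may couple more strongly. Retain the charge-transfer mixing, without which V would typically be about ten times smaller.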